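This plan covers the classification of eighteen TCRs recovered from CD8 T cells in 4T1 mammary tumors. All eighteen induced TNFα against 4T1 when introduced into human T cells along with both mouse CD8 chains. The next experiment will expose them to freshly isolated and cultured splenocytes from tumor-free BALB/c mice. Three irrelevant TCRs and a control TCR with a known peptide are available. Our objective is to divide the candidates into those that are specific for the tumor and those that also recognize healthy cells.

The primary endpoint will be the percentage of CD107a-positive cells, and TNFα will be secondary. Success against 4T1 does not validate TNFα for splenocytes, where it may stay near baseline despite definite degranulation. Evidence for this gap is limited, so we will titrate the control peptide onto splenocytes to compare detection limits.

All receptors will meet medium, tumor and both dye-labeled splenocyte preparations. Anti-human CD107a will be present from the outset, brefeldin A and monensin will follow at one hour, and staining will begin at five hours. Only viable, dye-negative human cells expressing the introduced TCR and coreceptor will count.

For each marker, net response = test − max(same TCR in medium, irrelevant TCRs on matched targets).

A candidate is self-reactive if either net response to either splenocyte preparation reproducibly exceeds three negative-control standard deviations. Negative TNFα will never override positive CD107a, and no TNFα fold-change cutoff will be carried over. Marginal positives will undergo MHC class I blocking. Candidates negative for both markers, with valid controls, will be designated tumor-specific provisionally, pending other tissues.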